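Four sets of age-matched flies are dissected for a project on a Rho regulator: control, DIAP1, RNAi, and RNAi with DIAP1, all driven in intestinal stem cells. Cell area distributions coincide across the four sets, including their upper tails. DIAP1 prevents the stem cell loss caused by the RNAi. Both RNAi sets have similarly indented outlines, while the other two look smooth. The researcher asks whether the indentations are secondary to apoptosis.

**1. When can a direct shape comparison mislead in such an experiment, and does that apply here?**

It can mislead when DIAP1 or the knockdown shifts cell size, because larger cells tend to be more convoluted. A change in size can then pass for a lasting defect or a rescue. Here the area distributions coincide, including that of DIAP1 alone, so size cannot explain the indentations and matching is unnecessary.

**2. How should the outlines be analysed?**

Use all the cells. Compute form factor as 4π × area/perimeter², and check the ratio of major to minor axis in case low values reflect elongation. Summarise each gut by its median. Then apply Mann–Whitney tests to RNAi with DIAP1 versus DIAP1, and versus RNAi, reporting the size and uncertainty of each difference.

**3. What follows if the measurements confirm the visual impression?**

The ordinary reading stands. DIAP1 works, as the preserved cell numbers show, yet the deformation remains, so apoptosis is probably not its main source. The experiment does not address non-apoptotic death.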